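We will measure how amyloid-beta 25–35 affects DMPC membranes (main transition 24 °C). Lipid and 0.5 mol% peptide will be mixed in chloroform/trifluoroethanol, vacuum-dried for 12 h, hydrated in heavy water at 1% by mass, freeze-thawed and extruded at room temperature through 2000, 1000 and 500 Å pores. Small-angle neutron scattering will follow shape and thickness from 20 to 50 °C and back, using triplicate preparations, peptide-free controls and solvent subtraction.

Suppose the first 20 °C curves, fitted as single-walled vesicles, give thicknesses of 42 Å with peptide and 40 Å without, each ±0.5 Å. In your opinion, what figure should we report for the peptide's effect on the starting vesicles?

Subtraction gives 2.0 ± 0.7 Å, but this describes vesicle thickening only if both samples arrive as comparable vesicles.

Mixing and drying leave the peptide within the lipid film. Freeze-thawing and room-temperature extrusion then handle that lipid at or across its 24 °C transition, and equilibration at 20 °C returns any melted lipid to the gel side. The first curve therefore need not precede the first transition. Membrane-active peptides can exploit packing defects there, breaking saturated phosphatidylcholine vesicles into discs or fragments. The peptide-free control would stay vesicular, so this would not cancel. Even one peptide per 200 lipids could matter if concentrated at edges. Partly gelled lipid also extrudes poorly, so material left on the filters may change the composition.

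At fitting, discs still scatter as bilayer sheets, and a vesicle model can return a precise thickness for the wrong shape. The peptide's own volume would add only roughly 0.3 Å, whereas melting changes thickness by roughly 4–5 Å. Altered packing or morphology could therefore account for the whole difference, and triplicates would reproduce it.

No figure should yet be reported for the starting vesicles. The 2 Å is an apparent difference between samples that may well have already reorganised. The low-angle data should be compared with vesicle, disc and mixed models, supported by cryo-electron microscopy. Fresh samples should be extruded at about 35–40 °C, checked for lipid and peptide recovery, and measured warm before any cooling. Comparing their subsequent 20 °C curves will show whether intact vesicles survive the transition.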